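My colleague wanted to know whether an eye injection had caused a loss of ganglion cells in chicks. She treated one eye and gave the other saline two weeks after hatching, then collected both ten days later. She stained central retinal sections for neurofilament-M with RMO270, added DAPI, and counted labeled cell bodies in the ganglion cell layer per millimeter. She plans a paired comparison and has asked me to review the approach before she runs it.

The approach is suitable. Neurofilament-M misleads in early embryonic retina, where precursors of every neuronal class express it for a while and some migrate in among the ganglion cells. Through about embryonic day 6, that calls for counting Islet1-positive, Prox1-negative cells instead.

These birds, however, were more than three weeks past hatching at collection. Their central retina finished making neurons long ago, so those precursors are absent. Central labeling has already narrowed by embryonic day 8 to ganglion, horizontal and bullwhip cells and the fiber layers. Horizontal and bullwhip cell bodies lie in the inner nuclear layer, outside her counting region. Switching to Islet1 would actually add displaced cholinergic amacrine cells to her totals.

She should finish the analysis in the ordinary way:

1. Confirm that sections from both eyes have equal thickness and come from matching central locations, since cell density varies across the retina. Reject oblique or torn sections.
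2. Use slides stained together and imaged with identical settings, and check background on a slide without primary antibody.
3. Code the images so that the scorer does not know the treatment.
4. Accept a cell only when labeled cytoplasm surrounds a DAPI-stained nucleus in the ganglion cell layer. This keeps axon bundles out of the count.
5. Use sections far enough apart to avoid scoring any cell twice, and divide each count by the length of retina examined.
6. Average the sections to obtain one value per eye, then subtract the saline value from the treated value for each bird.
7. Run the paired comparison with birds as the replicates, and give the mean difference with its confidence interval.

She can report the outcome as the density of neurofilament-M-positive ganglion cells. No additional antibody is needed to establish what she counted.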